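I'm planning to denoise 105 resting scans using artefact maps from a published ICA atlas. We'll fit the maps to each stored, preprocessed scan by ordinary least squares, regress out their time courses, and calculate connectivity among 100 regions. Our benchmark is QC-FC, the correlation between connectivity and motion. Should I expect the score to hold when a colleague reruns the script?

A benchmark from one pass through component-based cleaning raises the question of whether another pass would remove something else. Where a calculation depends on an arbitrary starting point, one run conceals part of its uncertainty. ICA-AROMA decomposes every scan from a random start, and the differences survive cohort averaging and grow under subsequent DiCER cleaning. It therefore needs about ten complete runs, reported as a mean and range.

Your script performs no such decomposition. The maps are already fixed, and ordinary least squares has a direct solution with no random start. With the same files and settings, your colleague should match your score to numerical precision. Run it once and report QC-FC with the usual participant bootstrap interval.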